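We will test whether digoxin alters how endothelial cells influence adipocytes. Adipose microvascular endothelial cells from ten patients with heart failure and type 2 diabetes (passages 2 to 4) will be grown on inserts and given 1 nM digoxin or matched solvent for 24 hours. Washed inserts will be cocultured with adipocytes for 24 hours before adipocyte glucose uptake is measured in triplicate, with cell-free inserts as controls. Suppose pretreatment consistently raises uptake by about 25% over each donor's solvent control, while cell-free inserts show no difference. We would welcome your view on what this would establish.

The obvious reading is that digoxin changes the endothelial cells in a way that raises glucose uptake in neighbouring adipocytes. Each donor serves as their own control, and the inserts keep the two cell types apart, which points to a change in diffusible factors.

That reading would be undermined if digoxin were killing the endothelial cells, since dying cells release their contents and consume less glucose. For this to explain the result, 1 nM would have to cause substantial injury within about two days. That concentration is about 0.8 ng/mL, within the therapeutic plasma range, and should inhibit only a small fraction of sodium pumps. General toxicity in cultured human cells typically needs roughly tens of nanomolar or more, so cell death is an unlikely explanation here. Direct action of leftover drug is also unlikely, because the cell-free inserts show no effect and washing leaves only a fraction of an already low dose.

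The straightforward interpretation holds. A consistent rise across ten donors, analysed as ten pairs with the triplicates averaged, would establish that pretreating these patients' endothelial cells with a clinically relevant digoxin concentration increases adipocyte glucose uptake by about 25% in coculture. The mediator and any benefit in patients would be questions for later work, but you could conclude that digoxin alters how these endothelial cells influence adipocytes.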